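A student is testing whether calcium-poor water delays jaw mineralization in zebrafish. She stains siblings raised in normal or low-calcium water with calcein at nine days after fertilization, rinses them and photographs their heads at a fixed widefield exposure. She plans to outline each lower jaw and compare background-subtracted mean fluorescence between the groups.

**1. Outlining the whole jaw is customary, but when does it mislead?**

It misleads once breeding tubercles form, at around four weeks. Their dead caps take up calcein, lose the signal within a day on shedding, and restain after 7–14 days, mimicking changes in bone.

**2. Could that happen in her fish?**

It could not, because nine-day-old larvae have no tubercles yet.

**3. How should she proceed?**

She should outline the jaws consistently, subtract background and compare the groups as planned. No tubercle mask is needed.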